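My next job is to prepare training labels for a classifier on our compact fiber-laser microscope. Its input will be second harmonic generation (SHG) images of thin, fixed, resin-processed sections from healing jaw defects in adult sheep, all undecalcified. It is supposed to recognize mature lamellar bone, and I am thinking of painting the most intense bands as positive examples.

Those bands may be osteoid. Its deep layer emits SHG despite sparse fibrils, and can outshine mature bone. Any labeling mistake would pass straight into my classifier.

I need calcium maps of a few sections I have imaged, aligned by internal features, to see whether SHG spills past the mineral. Adjacent slices will not serve, because their structures differ.

If it spills over, I will first try painting the labels from each section's own registered map. Training waits until I have seen those overlays.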